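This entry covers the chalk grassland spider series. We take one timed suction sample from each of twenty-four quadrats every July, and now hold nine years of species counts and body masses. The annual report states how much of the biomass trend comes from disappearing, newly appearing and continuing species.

1. Randomly divide each sample's spiders into halves A and B. Noise measured within a visit excludes real decline, whereas reshuffling across years with fixed totals absorbs it.
2. Calculate the three components between halves, in both orders. These show what chance produces when no time passes.
3. Compare years with those same halves, matching letters, because whole samples miss fewer species.
4. Plot each component against years elapsed, placing step 2 at zero. Departures from that point indicate change.
5. Check against duplicate field samples where available, because validation is limited and clumping can hide noise.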